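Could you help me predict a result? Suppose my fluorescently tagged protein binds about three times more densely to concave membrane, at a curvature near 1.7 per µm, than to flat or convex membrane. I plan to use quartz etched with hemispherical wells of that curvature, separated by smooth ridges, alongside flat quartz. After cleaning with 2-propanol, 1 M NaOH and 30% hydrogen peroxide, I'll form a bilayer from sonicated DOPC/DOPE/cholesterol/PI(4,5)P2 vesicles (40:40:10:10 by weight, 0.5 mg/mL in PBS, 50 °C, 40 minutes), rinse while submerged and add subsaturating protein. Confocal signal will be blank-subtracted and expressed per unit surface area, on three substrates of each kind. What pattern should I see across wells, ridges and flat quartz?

Let's start with the sizes. A curvature of 1.7 per µm gives a radius of about 0.6 µm, so each well is about 1.2 µm across. Sonicated vesicles are roughly 30 to 100 nm across and the bilayer is about 5 nm thick, so vesicles enter easily and meet a gently curved surface.

Could we still get bare patches that mimic a preference? A bilayer needs roughly 0.4 µg of lipid per cm², and even 100 µL of suspension supplies 50 µg, so lipid won't run out. Bending into a well costs roughly 0.001 mJ/m², against adhesion of roughly 0.1 mJ/m², so the membrane should follow both wells and smooth ridges. PI(4,5)P2 and DOPE can make vesicle rupture less straightforward, but clean hydrophilic quartz, physiological salt and 40 minutes at 50 °C work in our favour. To erase a threefold preference, we would need about two thirds of the well surface bare while the flat stayed covered. Nothing here suggests such selective failure, and rinsing submerged avoids stripping by air.

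Next we check the readout. A hemisphere has twice the area of its opening, but expressing signal per actual surface area accounts for that. Confocal resolution is roughly 0.25 µm laterally and 0.7 µm axially, so we can distinguish wells, although their edges will mix with the ridges. If each region picked up a tenth of its signal from the other, threefold would read as about 2.3-fold, which is still clear. Subsaturating protein also keeps the wells from filling up and losing their advantage.

We should therefore see protein enriched in the wells, at roughly three times the density on flat quartz, with ridges close to the flat value. Blur may soften the measured contrast somewhat, particularly at the rims, but the pattern should hold.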